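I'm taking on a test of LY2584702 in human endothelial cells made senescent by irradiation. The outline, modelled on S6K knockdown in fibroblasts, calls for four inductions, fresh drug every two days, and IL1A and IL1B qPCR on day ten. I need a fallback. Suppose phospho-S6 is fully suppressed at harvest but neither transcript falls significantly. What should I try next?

A dead drug stock would be everyone's first thought, but the suppressed phosphorylation would rule that out. I'm less comfortable that the outline takes its expectations from removing a protein and applies them to inhibiting it. The two can have different consequences, and silencing one readout doesn't establish that the protein's other work has stopped. Four inductions could miss a modest response, and I might wrongly write off S6K in endothelium.

In RAS-senescent fibroblasts, this compound blocks S6 phosphorylation yet lowers IL1A and IL1B only slightly, whereas depleting either kinase lowers cytokines with phospho-S6 nearly untouched. That is unexplained, and rests on one compound in one model, so for my cells it's only a suspicion.

To check it, I'll split fresh inductions among vehicle, inhibitor, 25 nM Torin1, control siRNA and combined S6K1/2 siRNA. I'll confirm the depletion, and check that the inhibitor spares phospho-4EBP1 and preserves arrest. If the pattern carries over, knockdown and Torin1 should clearly outperform it. I'll then size the drug comparison from its own paired differences, provisionally assuming a 20% fall, or report a confidence interval if that takes too many inductions.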